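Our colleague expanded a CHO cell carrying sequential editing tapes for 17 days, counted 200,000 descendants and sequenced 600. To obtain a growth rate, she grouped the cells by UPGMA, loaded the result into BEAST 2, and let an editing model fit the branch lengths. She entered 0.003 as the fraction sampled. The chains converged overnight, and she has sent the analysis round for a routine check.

The topology came from clustering and could not move while its branches were re-dated. That can more than double inferred growth despite good convergence, perhaps because misgrouped cells force ancestors toward day zero. She should infer topology and times jointly in SciPhy, or else multiply the original branches by 17/(root height) and fit birth-death-sampling with those dates fixed. She should also estimate the sampling fraction, as fixing it can add bias. Since these effects are thinly documented, she should compare each fit's net rate r with experience: exp(17r) should approach 200,000, and ln(2)/r should resemble her line's doubling time.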